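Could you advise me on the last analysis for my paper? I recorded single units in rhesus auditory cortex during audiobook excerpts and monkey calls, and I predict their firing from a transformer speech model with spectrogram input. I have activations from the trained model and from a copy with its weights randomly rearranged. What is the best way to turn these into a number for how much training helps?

Add a freshly initialized model first. Rearranging trained weights can lose sound information that default weights keep, making training look too helpful. Instantiate your transformer under several seeds with the same fixed preprocessing, loading no weights or normalization statistics. Confirm that its early layers roughly match an identically lagged regression on your input spectrogram, and look for saturated or silent units if they trail badly. Your number is trained minus fresh. Fresh minus rearranged reflects only your choice of control. That penalty is little studied and depends on the stimuli, so calculate it separately for audiobooks and calls.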